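Check 35S overexpression in the infected leaf

In Arabidopsis leaves infiltrated with avirulent Pseudomonas, at least one 35S-driven GUS fusion stains more weakly after 14 to 20 hours than in untreated or mock-infiltrated leaves. Veins in distant leaves keep their staining. Results differ between labs, for unknown reasons: output from several other 35S transgenes holds steady or rises about a day after Pseudomonas infiltration. At least one rises with the same avirulent strain.

The usual approach is to treat 35S as constitutive and confirm overexpression only in uninfected plants. That can overstate or understate the level during infection, so you could dismiss a gene as having no effect when it was barely overexpressed. The comparison with wild type can also shift. For at least one gene, infection induces the native copy enough to erase a roughly fivefold transcript advantage.

Reduced transcription from 35S is one possible cause of the weaker staining, but it is unproven. The promoter could instead stay active while infected leaves degrade the fusion faster or stain poorly through cell damage. Weaker staining also need not mean lost function, since a fusion that declines locally can still restore its mutant's induced resistance in distant leaves.

By default, verify overexpression in the infected tissue, against infected wild type, both early in infection and when you measure the phenotype. Use an assay that detects both the native and transgenic products, such as an immunoblot against the protein itself or, for transcripts, RT-qPCR of a shared sequence. GUS assays and tag antibodies track only the transgene. Do the same with other constructs, pathogens or hosts, where you cannot assume the direction of any change.

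To check your own construct, compare infected and mock-infiltrated leaves of your line and wild type, from at least three plants each. Harvest at 14 to 20 hours and when you score the phenotype. Normalise to total protein or to reference transcripts that are stable during infection. If your line's output holds steady, use the uninfected level for those conditions only. If it changes, report the infected level.

Either way, call the line an overexpressor during infection only if it clearly exceeds infected wild type. If it does not, treat a missing phenotype as inconclusive.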